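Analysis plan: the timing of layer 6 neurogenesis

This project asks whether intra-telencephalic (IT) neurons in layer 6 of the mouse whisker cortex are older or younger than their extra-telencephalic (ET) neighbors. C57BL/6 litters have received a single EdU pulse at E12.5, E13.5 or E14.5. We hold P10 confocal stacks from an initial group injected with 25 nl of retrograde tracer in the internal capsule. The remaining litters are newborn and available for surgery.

Before pruning, many layer 6 IT neurons possess a callosal axon, a feature that traced ET neurons almost always lack. We will define IT cells through that axon. Our existing stacks cannot define them, because small capsule injections largely label the E13.5 cohort and skip the non-callosal E12.5 cohort. Assignment by exclusion could thus make the younger class appear older.

At P5, we will saturate the callosum with 0.5% fluorescent cholera toxin B. Two sites (1.0 and 1.4 mm caudal to bregma, 0.5 mm lateral, 1.05–1.35 mm deep) will each receive about 460 nl at 9 nl per second or less. Two-hour pilots will verify placement within the tract.

Brains collected at P10 will qualify if contralateral labeling covers most upper-layer neurons and roughly 30% of layer 6. Each cohort's IT fraction will be the traced share of its EdU-positive excitatory neurons in that layer.

Because some IT cells may escape filling, negative cells will remain presumptive ET. A subset of pups will also receive a second tracer subcortically, and doubly negative cells will be tabulated separately and tested for TLE4.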